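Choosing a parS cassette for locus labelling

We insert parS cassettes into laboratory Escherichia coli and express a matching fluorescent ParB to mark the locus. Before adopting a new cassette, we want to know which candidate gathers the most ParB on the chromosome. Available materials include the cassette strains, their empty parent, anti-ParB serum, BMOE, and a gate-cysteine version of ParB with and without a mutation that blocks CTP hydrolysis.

Ranking cassettes by gate-cross-linked dimer could reject a good cassette or pass an empty one. In Bacillus subtilis, normal ParB barely cross-links despite strong localization, apparently because many gates are open, whereas hydrolysis mutants close largely without parS. Behaviour in another host needs its own test, so use direct measurements.

1. Express hydrolysis-proficient ParB equally in all strains, because blocking hydrolysis can change both occupancy and spreading.
2. Perform ChIP-qPCR with anti-ParB serum, which recovers associated DNA without requiring a closed gate.
3. Calculate recovery over input at the cassette, its flanks and a distant locus. Use the empty parent expressing ParB as the baseline, since it reveals nonspecific recovery.
4. Compare totals by integrating background-subtracted ChIP-seq signal over each full enriched region, ideally with a spike-in. Set windows from the profiles, because peak height mixes amount with spreading.
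5. Image the fraction of fluorescence in foci to check the ranking independently.

Choose the cassette supported by both assays, and record its score as relative occupancy.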